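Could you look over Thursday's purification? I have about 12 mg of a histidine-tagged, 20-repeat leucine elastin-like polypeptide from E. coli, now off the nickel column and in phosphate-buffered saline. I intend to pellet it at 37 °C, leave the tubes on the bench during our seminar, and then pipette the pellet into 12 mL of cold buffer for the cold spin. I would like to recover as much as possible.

Skip the bench wait, because room temperature counts as warm here. Chains this short and hydrophobic can stay aggregated after cooling, so pipetting alone could leave your product in the discarded pellet.

Use about 35 mL throughout cycling to stay under 0.4 mg/mL. Heat just until aggregation, spin promptly, and ice the pellet immediately. Resuspend cold, then bath sonicate on ice for 30 minutes before the cold spin.

Labs report mixed outcomes, so first centrifuge an aliquot and run both fractions on a gel. If product still pellets, add cold buffer and sonicate again.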